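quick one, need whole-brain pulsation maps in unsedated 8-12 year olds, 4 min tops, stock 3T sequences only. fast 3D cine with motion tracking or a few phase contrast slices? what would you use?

I'd use the fast 3D cine with motion tracking, since a few phase contrast slices won't give you whole-brain maps. First check that your scanner's stock cardiac licence allows gated 3D bSSFP.

Start with sagittal coverage at about 1.8 mm isotropic, 16 to 20 phases, retrospective finger pulse gating, the shortest TR and parallel imaging in both phase directions. Four minutes will be tight, so trim the field of view and allow for setup scans. Children's hearts run faster, so keep the true temporal resolution near 50 to 60 ms if time allows.

Coarser voxels save time, but with phase-based optical flow they can inflate displacement, possibly because brightness changes in voxels mixing tissue and CSF are read as motion. The 1.8 mm limit is approximate, so if you must go coarser, use the finest that fits and compare it with a finer scan in an adult.

Treat the maps as semiquantitative, use identical settings for everyone and erode your masks near the ventricles. Head movement is the other main risk. A practice session, snug padding and a film help, as does a warm hand for reliable triggering. Pilot on two or three children and check for ghosting before they leave.

Phase contrast is better if quantitative velocity in a few regions would answer your question, or if the children can't stay still, because each slice takes about a minute and can be repeated alone. Use a VENC of about 2 to 5 cm/s for tissue, or the lowest available, with background phase correction. It's also my fallback if gated 3D isn't available.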